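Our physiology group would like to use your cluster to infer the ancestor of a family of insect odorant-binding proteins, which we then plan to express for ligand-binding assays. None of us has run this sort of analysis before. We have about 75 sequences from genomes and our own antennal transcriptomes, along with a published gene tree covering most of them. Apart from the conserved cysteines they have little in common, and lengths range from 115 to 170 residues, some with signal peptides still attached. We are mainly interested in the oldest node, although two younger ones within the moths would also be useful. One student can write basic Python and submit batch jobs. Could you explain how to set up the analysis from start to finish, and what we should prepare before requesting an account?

Before requesting an account, prepare a protein FASTA, the Newick tree with matching names, outgroups and your three target nodes. Eight cores and 16 GB should suffice.

Discard fragments and remove signal peptides with SignalP. Align with MAFFT L-INS-i, a good first choice for deep ancestors. In IQ-TREE, add your missing sequences using the published tree as a constraint (-g). Make a second alignment with PRANK, guided by that tree (with PAGAN or Clustal Omega, supplying it can worsen the oldest node). Check cysteines in both against known structures, then reconstruct from each on that tree with -asr. Infer gaps separately with PastML, because IQ-TREE fills every column.

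The oldest node will be least reliable, and misalignment can inflate its length, so compare it across alignments and with mature modern proteins, then inspect AlphaFold models. Order two or three versions plus both moth ancestors, which are safer bets, and use periplasmic expression so the disulfides form.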